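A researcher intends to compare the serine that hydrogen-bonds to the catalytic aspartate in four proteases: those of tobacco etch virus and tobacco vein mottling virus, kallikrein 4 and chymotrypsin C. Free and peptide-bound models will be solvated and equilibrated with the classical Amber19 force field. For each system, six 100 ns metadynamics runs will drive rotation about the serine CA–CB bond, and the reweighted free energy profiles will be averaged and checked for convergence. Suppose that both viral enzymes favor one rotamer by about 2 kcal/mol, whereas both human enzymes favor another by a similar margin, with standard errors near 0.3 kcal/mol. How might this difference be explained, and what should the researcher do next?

The two viral enzymes use a cysteine nucleophile, whereas the human enzymes use serine, although all four share the chymotrypsin-like fold. A classical force field cannot describe proton transfer or fully capture polarisation in these triads, but the quantity measured here is rotation of a neighbouring side chain, which mainly depends on sterics and hydrogen bonding. The same serine parameters apply in every system, so any intrinsic torsional bias should largely cancel. A 2 kcal/mol preference means a population ratio of roughly 30 to 1, and the reversal amounts to about 4 kcal/mol, far beyond the standard errors. With converged profiles, it is reasonable to treat this as a real difference between the modelled active sites.

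The likeliest explanation is that the two families surround this serine differently. Local backbone geometry, packing, the position of the aspartate and alternative partners such as bound water can each determine which orientation best accommodates the hydroxyl. Because the pairs differ in ancestry as well as nucleophile, the pattern need not arise from the cysteine itself.

The researcher should next extract structures from each free energy minimum and compare serine–aspartate hydrogen-bond occupancy, backbone angles, waters and neighbouring contacts, both with and without peptide. She can then compare the favoured rotamers with available crystal structures and simulate substitutions of the neighbours that differ between families. A substitution that shifts or reverses the preference would identify a structural cause.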